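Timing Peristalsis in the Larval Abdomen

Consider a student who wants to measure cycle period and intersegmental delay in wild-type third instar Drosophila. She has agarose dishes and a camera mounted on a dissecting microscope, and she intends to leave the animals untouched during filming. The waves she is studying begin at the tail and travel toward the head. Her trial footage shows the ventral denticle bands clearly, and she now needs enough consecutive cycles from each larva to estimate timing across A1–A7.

The first question is whether the animal will repeat the behavior unprompted. Backward crawling is so rare and brief that sustained bouts must be induced, which can be done by leaving a filament of dental floss tied around the thorax. Waves that travel from tail to head, however, are forward crawling. Larvae produce long runs of these on their own, so the student should film freely moving animals as planned. A tie would only provoke waves in the wrong direction.

1. Rinse a larva to remove food, and blot it gently.
2. Transfer it to a dish thinly coated with 0.8% agarose. Turn the dish over so that the ventral surface faces the objective.
3. Give the animal 30 seconds to acclimatize, then record 1–2 minutes at 30 frames per second.
4. Choose straight stretches containing at least three uninterrupted waves. Leave out pauses, turns and any brief reversals.
5. In every frame, measure each of segments A1–A7 as the distance between neighboring denticle bands.
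6. Identify the dominant frequency f of the A7 trace. Its reciprocal is the cycle period.
7. Calculate multitaper coherence between each segment and A7 at f, and confirm that it is significant.
8. Unwrap the phases and convert them to seconds using delay = phase in degrees / (360f). Fit a line to delay against segment number, and take the absolute slope as the intersegmental delay.

The period should be about one second, with contractions arriving progressively later toward the head. If coherence is weak or the fit is irregular, inspect the movie for a misidentified band or an overlooked pause.

Average the bouts within each larva before summarizing across animals, since bouts from one individual are not independent replicates. The results can then be reported as spontaneous forward crawling on agarose.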